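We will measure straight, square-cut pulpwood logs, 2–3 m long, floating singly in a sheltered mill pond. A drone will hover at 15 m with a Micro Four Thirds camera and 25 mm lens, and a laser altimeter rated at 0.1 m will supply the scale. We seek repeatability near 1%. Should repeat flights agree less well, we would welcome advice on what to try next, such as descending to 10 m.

Review. Pitching in waves would be the usual suspect, but the pond is sheltered.

Notice instead that each result is proportional to a range reading. If that reading is uncertain by a roughly constant amount, approaching the object magnifies the percentage error. Over water, effective height error is probably 0.3–0.4 m despite the rating. That would mean about 2.3% at 15 m and 3.5% at 10 m, so descending could lead you to abandon a workable method.

Make climbing your fallback. With such equipment, stationary dolphins of similar length are measured about two to three times more precisely from 40–50 m than from 16 m, with similar mean accuracy. Logs may well follow suit, but a pond could return the beam differently. Tape several, then photograph them in separate hovers at 15, 30 and 45 m, with the lens calibrated, tilt corrected and spurious heights smoothed. Compare the mean and standard deviation of relative error. If height error dominates, the spread should fall as you rise. Adopt the height with the least spread, and confirm it on fresh flights.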